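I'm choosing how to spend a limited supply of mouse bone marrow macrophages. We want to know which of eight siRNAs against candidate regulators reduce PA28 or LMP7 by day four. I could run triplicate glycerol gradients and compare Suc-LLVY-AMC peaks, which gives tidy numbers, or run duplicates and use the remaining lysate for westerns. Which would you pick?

The choice turns on whether a measure of work done can tell you who is doing it. Where several forms of an enzyme handle one substrate, one form can vanish while the rest keep the total up. Extra replicates then only give a more precise total.

Your peak is such a total. It can stay nearly normal without PA28α/β, perhaps because particles with a 19S cap remain active, although that explanation is untested. Cells lacking LMP7 build cores with β5 instead, and cleavage has been reported to fall, hold or rise. Nobody knows why labs disagree. With gradients alone, you could dismiss an effective siRNA three times over.

Take the second option, because activity can miss either depletion. Reserve unfractionated lysate from every sample and probe for both PA28β and LMP7. A weak band counts even beside a normal peak. Since the published behaviour may not hold in your hands, first run wild-type cells and both knockouts at equal protein, dividing each summed peak by the wild-type value. Use their spacing and scatter to decide what a changed peak means, allowing that a partial knockdown may act differently.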